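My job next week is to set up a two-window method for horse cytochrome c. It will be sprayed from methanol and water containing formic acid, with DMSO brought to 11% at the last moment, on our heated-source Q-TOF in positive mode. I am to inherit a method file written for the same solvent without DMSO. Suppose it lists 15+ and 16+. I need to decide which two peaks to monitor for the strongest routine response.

First I need a full spectrum at 11% DMSO, because the inherited file only tells me what was strongest without it. This protein loses average charge as DMSO climbs beyond roughly 3%, and is one to three charges down at about 15%. My bet is therefore on lower states. If 16+ weakens, I should look for growth further up the m/z axis before blaming suppression.

I can't just subtract two charges, though. The outcome differs among labs, and I need to see ours. I'll run plain solvent with protein, then the DMSO version, then wash the line and run the plain version again, leaving protein, acid and source untouched. Weighting each charge by its intensity gives me three averages. The two plain ones show how much movement to ignore.

A bigger movement, up or down, means taking the best adjacent pair in DMSO. I'll place those windows at 12,360/z + 1.007, since this protein's haem stays attached. For now, I'm saving the method as a wide scan, stretched mostly towards higher m/z.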